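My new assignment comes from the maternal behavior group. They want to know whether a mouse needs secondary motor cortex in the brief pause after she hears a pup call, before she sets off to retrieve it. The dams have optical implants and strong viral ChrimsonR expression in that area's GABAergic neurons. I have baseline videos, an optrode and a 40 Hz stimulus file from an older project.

I should begin at 10 Hz, with 2 ms red pulses at 2 mW from the cable. That may silence this cortex fully, because suppression can persist much longer than opsin and receptor kinetics suggest. The old file could extend inhibition into retrieval itself, which I would misread as a role in the pause. Support for these numbers is limited, so I will record from awake dams at 5, 10, 20 and 40 Hz. I will adopt the slowest rate that stops nearly all spiking and lets it recover promptly.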